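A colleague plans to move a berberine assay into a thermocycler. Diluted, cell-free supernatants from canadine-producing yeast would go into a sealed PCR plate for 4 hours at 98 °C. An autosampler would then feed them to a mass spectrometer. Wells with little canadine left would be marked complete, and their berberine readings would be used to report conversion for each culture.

The programme is too short. Expect berberine formation to trail well behind canadine loss in dilute supernatant, just as it does in whole broth, where a 4-hour stop gives only about a quarter of the 36-hour product. A well could pass the proposed test with most of its berberine still to come.

Reserve an unheated portion of each supernatant and measure molar canadine, S0, and berberine, P0. Extend the berberine standards to S0 + P0. For each later reading P, report (P − P0)/S0, which excludes product carried over from the culture. Each supernatant needs its own figure, as net yields vary widely among broths.

Plan around a 36-hour hold. To settle the duration, load the first run as separately sealed replicate tubes with identical fills and air headspace, and remove sets at 0, 4, 12, 24, 36 and 48 hours. Correct for evaporation from their weights before and after heating. Continue until widely spaced samples show no gain beyond replicate error, then programme the earliest time that gave the maximum.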